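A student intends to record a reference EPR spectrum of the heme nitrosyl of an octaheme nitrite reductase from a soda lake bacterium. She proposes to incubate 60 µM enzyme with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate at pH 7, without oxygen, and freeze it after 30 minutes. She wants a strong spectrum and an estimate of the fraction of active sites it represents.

**1. Why might a clean spectrum from this plan still be a poor return on her protein?**

A clean line shape says little about how many sites are filled. In one or more active-site variants of the pentaheme cytochrome c nitrite reductase, the same preparation yields only a third to a half of the attainable signal. The five-coordinate nitrosyl there forms slowly, with a half-time near 30 minutes even when weak reductant is plentiful. Adding an NO donor and waiting a further hour brings occupancy to about full. That result may not carry over to her octaheme enzyme, but it justifies a small test.

**2. How can she find out whether the treatment helps?**

She should set up two capped anaerobic 1 mm cuvettes, each containing 10 µM enzyme, 2 mM nitrite and 20 µM reduced dye. At 30 minutes, one receives the donor DEANO at 300 µM, and the other an equal volume of its solvent. She then records spectra for an hour and corrects for dye and nitrite. The solvent control shows what waiting alone achieves. In the pentaheme enzyme, five-coordinate nitrosyl adds absorbance at 375–380 nm and six-coordinate near 423 nm. Her bands could lie elsewhere, so she should collect whole spectra.

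**3. How should she prepare and quantify the final sample?**

To estimate occupancy, she should record a nonsaturated spectrum at 100 K, compare its double integral with those of 100 and 200 µM Cu-EDTA, and divide the resulting spin concentration by the active-site concentration.

The cuvettes decide the preparation. Without a clear advantage from donor, she omits it and tunes the incubation time or the supply of weak reductant before scaling up. With a clear advantage, she runs her original 30-minute incubation, adds 30 equivalents of DEANO (1.8 mM), and freezes at the plateau, budgeting about 60 further minutes.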